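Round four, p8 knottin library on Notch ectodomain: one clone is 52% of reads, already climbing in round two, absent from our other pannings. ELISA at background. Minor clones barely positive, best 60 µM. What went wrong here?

Probably nothing. My best bet is that the dominant clone is a real but very weak binder, selected through avidity. Multivalent p8 display rewards that, and a best affinity of 60 µM is unsurprising. Its absence from your other pannings argues against a fast grower or bead binder, assuming they used the same library and beads. Keep it as a provisional parent even if SPR is negative too, since starting affinity need not predict room for improvement.

The possibilities, likeliest first, are:

1. It binds Notch but washes off in the ELISA. Retest with concentrated, purified phage, dense target and brief washes.
2. It recognizes something unique to this preparation, such as an Fc fusion, tag or contaminant. Deplete against that component and alternate capture formats.
3. The ELISA presents Notch differently. Capture it as you did for panning, and use TBS with 1 to 2 mM calcium, which many of its EGF repeats need.
4. It acquired a growth advantage during this campaign. Recloning into fresh vector removes any backbone mutation.

To separate these, titer recovery of the single clone from Notch beads, an unrelated protein with the same tag, and bare beads, alongside an irrelevant phage. Compare amplification yields too. Competition by your 60 µM peptide would suggest an overlapping site, though a negative leaves other sites open.

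If recovery depends on Notch, mature this clone alongside the best minor families. Otherwise, mature the minor clones alone. Map important residues by panning and sequencing a pool of single NNK substitutions at every non-cysteine position. Then fully randomize the untouched loops in separate libraries with the selected loops fixed, staying on p8 because monovalent display can lose weak binders. Once improved clones exceed twice background in a p3 ELISA, soft randomize their original loops on p3 and reduce target gradually.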